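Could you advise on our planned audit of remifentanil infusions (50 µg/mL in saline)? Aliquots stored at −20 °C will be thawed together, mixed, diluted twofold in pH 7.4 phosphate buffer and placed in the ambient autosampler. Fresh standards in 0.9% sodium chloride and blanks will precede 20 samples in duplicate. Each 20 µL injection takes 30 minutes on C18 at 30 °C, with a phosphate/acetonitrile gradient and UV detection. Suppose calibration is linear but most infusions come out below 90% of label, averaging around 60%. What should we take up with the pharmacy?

I would take nothing up with the pharmacy yet, because your method could be destroying the remifentanil while it waits to be injected.

Remifentanil has a labile methyl ester that hydrolyses without any enzyme, and the reaction speeds up as the pH rises. The product is formulated at around pH 3 and remains acidic enough in unbuffered saline to be reasonably stable. Diluting it in pH 7.4 phosphate removes that protection. At room temperature, you should then expect substantial loss over hours.

Forty sample injections at 30 minutes each take 20 hours, on top of the time for standards and blanks. Because all the aliquots are prepared together, the average sample waits more than ten hours. The standards are fresh, in unbuffered saline and run first, so they escape this loss and will give a good straight line regardless. As a rough illustration, a half-life of 15 hours would bring correctly prepared infusions down to an average near 60%, with only the first few passing.

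Plot the results against injection time, after confirming that the twofold dilution was included in the calculation. A steady decline, with a growing peak for the more polar acid product, would point to hydrolysis in the vials. Reinjecting the first sample at the end of the run would test this directly.

Then repeat the audit on untouched aliquots, using an acidic diluent at about pH 3 for both samples and standards. Cool the autosampler to about 4 °C, prepare small batches, and intersperse a known 50 µg/mL control that has been frozen, thawed and diluted like the infusions. Acidifying the old vials will not recover the lost drug.

If the controls hold their value throughout and the infusions still fall below 90%, you will then have grounds to discuss reconstitution, dilution volumes, mixing and storage with the pharmacy.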